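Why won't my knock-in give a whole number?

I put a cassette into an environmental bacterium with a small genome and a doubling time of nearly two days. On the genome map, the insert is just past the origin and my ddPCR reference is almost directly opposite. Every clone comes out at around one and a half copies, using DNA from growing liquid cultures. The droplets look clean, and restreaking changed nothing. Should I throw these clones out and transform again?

Move your reference to a single-copy gene within about 10 kb of the cassette before discarding anything. It must be outside your homology arms and not on the vector. Run both assays in one well, get λ = −ln(negatives/total droplets) for each, and divide the cassette's λ by the neighbor's.

Your present pair compares DNA that is copied first with DNA that is copied last. That can put a perfectly good single insertion at 1.3–1.7. People assume a tiny genome and a two-day doubling time leave only a few percent of bias, but that assumes fast forks, and yours may crawl.

That range has not been established across many species, so check yours. Harvest several wild-type cultures at the same stage as the clones. Measure the unmodified site against the neighbor for your baseline, probably 1.0–1.2, and the neighbor against your old reference. If wild type is also high on the latter, you have found positional bias. Simply using older cultures may not remove it.

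Keep clones that match baseline and verify the locus by sequencing. Test any that remain high for backbone or additional insertions.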